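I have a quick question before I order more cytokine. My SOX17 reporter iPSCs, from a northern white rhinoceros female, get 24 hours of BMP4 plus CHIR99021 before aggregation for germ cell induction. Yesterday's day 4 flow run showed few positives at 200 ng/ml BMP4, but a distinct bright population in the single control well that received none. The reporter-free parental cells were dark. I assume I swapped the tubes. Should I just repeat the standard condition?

Your labels may be right. BMP4 given after a BMP4/CHIR99021 preinduction can inhibit induction, possibly because the first exposure already meets the line's BMP requirement. Repeating only the standard dose would hide this. Run 0, 10, 40 and 200 ng/ml with matched replicates, treating zero as a prospective recipe. Use parental and undifferentiated cells as your negatives. Compare percentages and positive cells per aggregate, and confirm TFAP2C, POU5F1 and NANOS3, since SOX17 also marks endoderm. Evidence here is sparse, so reproduce the result before switching.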